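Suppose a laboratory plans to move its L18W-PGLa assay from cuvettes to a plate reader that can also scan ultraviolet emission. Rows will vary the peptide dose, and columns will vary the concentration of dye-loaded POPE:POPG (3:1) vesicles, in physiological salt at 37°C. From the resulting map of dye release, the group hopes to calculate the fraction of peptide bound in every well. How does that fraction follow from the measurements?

Each well holds total peptide P = F + xL, where F is free peptide, L is lipid and x is bound peptide per lipid. With K = xW/F and W = 55.3 M, the bound fraction is L/(L + W/K). Wells of equal leakage trace P = x(L + W/K), so an apparent K is W times slope over intercept.

Tryptophan emission in dye-free wells gives F another way. Subtract vesicle blanks and fit two log-normal bands, one adjustable near 330 nm and one with the position and width of a peptide-only standard, near 355 nm. The latter's amplitude relative to the standard, times the standard's concentration, is F.

Here the leakage K exceeds the spectral K by up to about eightfold, leaving two candidate fractions and no verdict. The spectral K also changes non-monotonically along both rows and columns.

Therefore reproduce two or three wells exactly, filter out the vesicles, and measure F, with a lipid-free recovery control. Map 1 − F/P spectrally across the plate, and defer to filtration wherever it differs.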